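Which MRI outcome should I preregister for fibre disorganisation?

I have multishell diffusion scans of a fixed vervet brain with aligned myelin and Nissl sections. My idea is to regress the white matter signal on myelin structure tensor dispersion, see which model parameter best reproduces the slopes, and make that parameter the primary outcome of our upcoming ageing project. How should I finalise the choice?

Best answer: You could easily preregister extra-axonal fraction by mistake. Dispersed voxels usually have less myelin, which slightly lowers their spherical mean. That small shift is the main thing distinguishing fewer axons from fanning, so expect density to decide your winner.

Instead, regress each shell's mean and anisotropy on an intercept plus centred density and dispersion from both stains, all together. Match the adjusted myelin dispersion slopes to simulated parameter changes. Validation is still sparse, so before committing to orientation dispersion, confirm that the adjusted mean slopes are near zero.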